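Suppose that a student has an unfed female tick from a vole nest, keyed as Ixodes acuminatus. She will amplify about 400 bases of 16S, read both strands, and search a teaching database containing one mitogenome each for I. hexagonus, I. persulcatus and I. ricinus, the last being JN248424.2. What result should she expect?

Observe that each category has a lone representative, and the expected category has none. A search of this kind reports whatever is written on the nearest entry, and has no means of revealing that the writing is wrong.

One might predict a weak hit, signalling a missing species. However, it is a particular fact about JN248424.2 that its 16S region matches I. acuminatus. She should expect "I. ricinus" at or near 100%, and may be tempted to abandon a correct identification.

A perfect match to a complete mitogenome can still give the wrong species. She should add several independently identified sequences for each plausible tick, including I. acuminatus vouchers, and build a bootstrapped tree of the amplified region. There the record falls apart from other I. ricinus, and should be excluded pending verification. She should then confirm with COI, allowing for the proposed synonym I. redikorzevi.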